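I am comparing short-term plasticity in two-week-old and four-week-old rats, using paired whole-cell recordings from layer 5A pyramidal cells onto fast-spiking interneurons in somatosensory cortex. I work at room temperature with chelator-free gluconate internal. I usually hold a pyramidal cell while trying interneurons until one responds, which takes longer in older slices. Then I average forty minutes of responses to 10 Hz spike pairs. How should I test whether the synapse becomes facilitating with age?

Compare the ages at matched times after pyramidal break-in. Dialysing that cell appears to raise release probability even without chelator, nearly doubling the first EPSP over 20–30 minutes and lowering the paired-pulse ratio. Mild facilitation can turn into mild depression, so long averages and slower searches in older slices could hide the very change you want.

1. Note each cell's break-in time. Searching uses up the pyramidal cell's early window, so try patching the interneuron first.

2. At each age, record untreated pairs for about 50 minutes, delivering spike pairs every 7–10 seconds. Do this for any other connection you add, too. The equivalent layer 2/3 synapse stays stable, so one connection cannot stand in for another.

3. Average amplitudes in five-sweep bins and normalise to the final ten minutes to locate the plateau. Within pairs, compare the first and last ten minutes for failure fraction and paired-pulse ratio, calculated as mean EPSP2 divided by mean EPSP1. Growth with a fall in both suggests increased release. Look especially at initially unreliable pairs, which have failures to lose.

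4. Test the source directly, because postsynaptic changes can also alter the ratio and failure detection. Hold an interneuron for at least 45 minutes, then patch a fresh connected pyramidal cell. Separately, hold the pyramidal cell and replace the interneuron. Expect only the fresh pyramidal cell to restart growth, in which case postsynaptic spermine is unlikely to help. This expectation rests on few experiments, so your own check matters. Loss of a mobile calcium buffer is plausible but unproven.

5. For plateau measurements or drug tests, allow 30 minutes of presynaptic dialysis, then confirm that 50–100 baseline sweeps are flat. Reject recordings whose access resistance changes by more than 15%.

6. Report early and plateau values separately, and check whether the age difference holds in both. The early window probably better reflects whether the intact synapse facilitates.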